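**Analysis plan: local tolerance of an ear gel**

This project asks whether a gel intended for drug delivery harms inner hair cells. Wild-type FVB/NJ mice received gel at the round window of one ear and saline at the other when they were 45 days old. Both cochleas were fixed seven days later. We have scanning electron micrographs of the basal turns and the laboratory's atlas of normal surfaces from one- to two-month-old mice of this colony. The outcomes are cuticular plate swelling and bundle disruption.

We will use the existing atlas to define normal. It would be unsuitable for a follow-up lasting several months, because FVB/NJ plates, at least in one colony, enlarge and develop small knobs by around four months of age. Distinguishing that from injury would take older controls and views of the plate interior. Our mice were 52 days old at fixation, within the atlas's range, so those additions are unnecessary.

An observer unaware of treatment will assess equivalent basal fields at a common viewing angle. Apical area, protrusions, and fused or disordered stereocilia will be entered separately. Plates that are larger or more protruding than the atlas range will be classed as swollen.

For every ear, the swelling fraction will equal swollen cells divided by cells examined, and the bundle fraction will be calculated likewise. We will subtract each saline value from the gel value in the same mouse and report the mean paired differences with confidence intervals. A consistent excess on the gel side will be interpreted as treatment-related surface damage.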